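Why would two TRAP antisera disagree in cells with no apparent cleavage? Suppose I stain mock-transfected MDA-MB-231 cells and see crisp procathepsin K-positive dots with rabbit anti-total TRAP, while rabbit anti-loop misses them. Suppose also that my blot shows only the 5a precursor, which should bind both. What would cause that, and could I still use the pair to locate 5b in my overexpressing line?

That pattern does occur in these cells after 4% paraformaldehyde and 0.1% Triton X-100. Mocks have a little 5a and no 5b detectable by blot, yet their total-TRAP signal is more punctate than the loop signal and tracks procathepsin K more closely. Overexpressers rich in 5b show the same kind of difference.

The cause is unresolved. The vesicles might contain precursor whose loop is concealed by a closed conformation or by a partner such as procathepsin K. Alternatively, the antisera might differ in sensitivity or specificity. In either case, missing loop signal is insufficient evidence of cleavage.

Here is how to proceed.

1. Run a reducing blot of both lines. Your control must contain precursor and no detectable cleaved form. Don't substitute odanacatib-treated overexpressers: after 24 hours at 100 nM, cleaved TRAP remains and its N-terminal fragment increases.
2. Fix and stain both lines side by side with each antiserum. This is the step that matters most. As both antisera are rabbit, use separate coverslips, each co-stained for procathepsin K.
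3. Collect z-stacks at matched settings, making sure the mocks are bright enough to assess.
4. Sum each stack, outline each cell's cytoplasm, and compute the coefficient of variation, 100 × standard deviation / mean pixel intensity. Larger values mean more punctate staining.
5. Use the unsummed stacks to calculate three-dimensional Pearson correlation with procathepsin K.
6. Compare the antisera within each line. A provisional 5b assignment requires that they disagree only where cleavage is detectable.

In the case you describe, they already disagree in the mocks. Describe the vesicles in both lines as stained by the total-TRAP antiserum and leave the isoform unassigned, however much 5b the overexpressers show on a blot.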